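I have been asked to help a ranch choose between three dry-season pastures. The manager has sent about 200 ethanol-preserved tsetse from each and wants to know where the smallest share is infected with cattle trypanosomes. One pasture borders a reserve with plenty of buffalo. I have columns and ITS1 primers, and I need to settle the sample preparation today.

What would a positive mean? If I grind whole flies, it might only mean that one bit an infected buffalo last week. Ingested parasite DNA reportedly lasts up to eight days in the abdomen, against a day in the head. I will therefore extract heads with proboscises attached.

I need no second tissue for T. brucei, which appears in heads much more than its life cycle implies, alongside T. vivax, T. congolense and even Sodalis. Those timings rest on thin evidence, so I will compare some matching abdomens. My report must say that midgut-only infections are missed and transmissibility is unproven.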